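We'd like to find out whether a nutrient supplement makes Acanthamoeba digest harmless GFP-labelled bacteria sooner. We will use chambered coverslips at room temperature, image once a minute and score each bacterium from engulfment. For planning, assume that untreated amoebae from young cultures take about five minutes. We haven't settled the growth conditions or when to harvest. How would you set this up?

Start with the size of the interval that you hope to shorten. Whenever the baseline occupies only a few ticks of the clock, even a worthwhile saving is comparable to the uncertainty in marking the start and finish. Your untreated cells would span five frames, so the error would run towards finding no benefit from a supplement that helps.

The way to reveal quicker destruction is to begin with slower controls. Dictyostelium from sparse cultures clears Klebsiella in 3–5 minutes, but growing it to 2–5 × 10⁶/mL can bring the half-life to around 17 minutes, with ingestion apparently intact. The mechanism is unknown, and neither those densities nor the effect itself can be assumed for Acanthamoeba.

Run a pilot on untreated cells at four densities, from early to late growth. Look for the lowest that gives a median of about 15–20 minutes while motility and feeding remain normal. If you find one, use it for both groups, closely matched. If you don't, treat a negative result from the fast assay as inconclusive.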